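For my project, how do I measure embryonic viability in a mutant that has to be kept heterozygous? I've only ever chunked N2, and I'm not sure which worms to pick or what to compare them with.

Pick homozygous mutant daughters of the heterozygous mothers and count what fraction of their eggs hatch. First look up your balancer, and record it with your results. With common GFP balancers, heterozygotes have a green pharynx and the homozygotes you want don't.

Choose L4s, recognisable by a pale crescent halfway along the body, and practise moving N2 first. Put ten mutants and ten N2 on individual plates with small lawns at 20°C. Move each mother to a fresh plate every 12 to 24 hours until she stops laying, usually about four days.

After each move, count the eggs and any larvae, then count unhatched eggs 24 hours later. Viability is the total laid minus unhatched eggs, divided by the total laid. Calculate it per mother and repeat on another week. A grid under the plate helps, and ignore unfertilised oocytes, which look brownish and lack a shell.

N2 should give about 98% or more. Avoid balanced siblings as your control, because translocations such as hT2 and nT1 kill many embryos themselves. If no mutant eggs hatch, check homozygotes from a differently balanced or unbalanced parent before calling it completely lethal, since the parent's balancer may occasionally contribute.

If homozygotes never reach adulthood, cross to N2 and score broods from heterozygotes without the balancer. About 25% dead eggs indicates recessive embryonic lethality.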